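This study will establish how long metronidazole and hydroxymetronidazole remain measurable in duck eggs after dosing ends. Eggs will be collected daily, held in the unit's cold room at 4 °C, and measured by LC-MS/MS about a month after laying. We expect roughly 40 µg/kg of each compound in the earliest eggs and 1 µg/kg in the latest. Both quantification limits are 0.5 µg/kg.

The natural first choice is to calibrate around the concentrations expected at laying. However, hen eggs lose roughly 60% of their metronidazole and three quarters of the metabolite during a refrigerated month. Similar losses here would make the ducks appear to clear the drug too early.

We will therefore replace the cold room step. Each egg will be homogenised on collection day, a portion assayed, and single-use aliquots frozen at −20 °C, which preserves both compounds in hen eggs for a month.

For any eggs that must be chilled for the month, we will multiply expected metronidazole by 0.40 and hydroxymetronidazole by 0.25. The latest eggs would then contain about 0.4 and 0.25 µg/kg, requiring solid-phase extraction with concentration and validated matrix-matched calibration from about 0.1 to 50 µg/kg.

These factors rest on limited evidence and may not hold for ducks, so they will not be used to correct results. Early on, we will reassay replicate stored aliquots against fresh standards and divide by the initial values. Every result will state storage time and temperature.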